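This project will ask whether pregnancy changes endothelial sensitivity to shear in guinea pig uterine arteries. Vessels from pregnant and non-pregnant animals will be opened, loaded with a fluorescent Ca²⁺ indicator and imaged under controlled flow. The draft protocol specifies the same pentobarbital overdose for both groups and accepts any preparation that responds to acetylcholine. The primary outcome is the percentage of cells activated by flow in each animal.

Before comparing groups, we will compare agonist-free flow responses after our exact pentobarbital product and after approved CO₂ euthanasia in a few animals. Some formulations nearly eliminate these responses in rat carotids, even after washing, while leaving acetylcholine effective. Our acceptance test would miss this, and two silenced groups would falsely suggest that pregnancy changes nothing. Whether guinea pig vessels are affected is unknown. We will default to CO₂ unless the product preserves flow responses, record its brand and batch, and revalidate any replacement. Flow and acetylcholine results will be reported separately.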